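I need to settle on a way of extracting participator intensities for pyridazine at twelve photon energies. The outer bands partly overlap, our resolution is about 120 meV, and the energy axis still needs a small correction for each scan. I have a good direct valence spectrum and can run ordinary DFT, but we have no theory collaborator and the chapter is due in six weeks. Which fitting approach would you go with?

I'd use a constrained fit with band shapes taken from your direct valence spectrum. It gives defensible intensities at 120 meV resolution and should take about two weeks, leaving you time to write.

First fit the direct spectrum, describing each band with an asymmetric peak or two or three Gaussians tied together. Freeze those shapes and their spacings as templates, matching the resolution to the resonant scans. Then fit each scan with non-negative band areas, one common energy shift and a linear background. Stop the window before the spectator emission becomes strong.

Nuclear motion in the core-excited state can change the vibrational envelopes and hide a band's origin, which a free shift can mistake for an axis error. Fix the shift from a calibrant wherever you have one. Otherwise, overlay the templates on each scan, choose the distinct band whose shape changes least, even if another is sharper, and align its peak to the same peak in the direct spectrum. Shifts that follow the absorption profile suggest that this reference is moving too. With your overlap there may be no suitable band, in which case use off-resonance scans taken with identical analyser settings.

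Try the fit first on an off-resonance scan and the strongest resonant one, and look for structured residuals. Where necessary, allow the affected band a little extra width or tail, or let its maximum move, keeping the common shift fixed. If two areas are strongly anticorrelated, say beyond 0.9 in magnitude, report their sum.

Normalise the areas to photon flux, pressure and acquisition time, then subtract the direct contribution estimated from below the resonance. Call the result resonant enhancement, since direct and participator amplitudes can interfere. At the carbon edge, use a photodiode flux curve if possible, because a contaminated mesh adds its own structure. Also check that the direct spectrum used the same polarisation geometry.

As a cross-check, integrate fixed windows around each band group. This is also the better main method if the shapes change too much for templates. Estimate uncertainties by varying the background, shift and constraints, since those often outweigh counting errors. A global fit of all twelve scans is worthwhile mainly if the individual spectra are noisy.

Use DFT only for orbital character, and take the state ordering from published assignments, because ordinary orbital energies can misorder pyridazine's lone-pair and pi states. Full vibronic calculations can wait for a later paper.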